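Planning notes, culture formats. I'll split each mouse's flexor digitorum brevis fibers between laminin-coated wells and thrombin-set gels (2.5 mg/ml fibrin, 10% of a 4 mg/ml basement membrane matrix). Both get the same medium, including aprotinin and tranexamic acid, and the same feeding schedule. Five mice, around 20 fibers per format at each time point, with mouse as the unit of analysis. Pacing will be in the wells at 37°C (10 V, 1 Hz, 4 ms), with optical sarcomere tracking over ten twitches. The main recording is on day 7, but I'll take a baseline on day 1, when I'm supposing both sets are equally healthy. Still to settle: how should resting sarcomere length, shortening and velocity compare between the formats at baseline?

I expect the formats to be close at baseline, with resting sarcomere lengths of roughly 1.8–2.0 µm, similar shortening, and velocity similar or slightly lower in the gel.

Could the gel resist the fibers enough to distort the comparison? It would have to impose a sizeable fraction of the stress that they generate. Fibrin at 2.5 mg/ml is very soft, with a modulus of roughly a few hundred pascals, and 0.4 mg/ml of basement membrane matrix adds little. Even allowing for shear along the whole fiber, shortening by several percent should meet a load of only about a kilopascal, against twitch stresses of tens of kilopascals. Both sets therefore contract under light load, as the laminin fibers also pull on their attachments. Any small effect should show first in velocity, which is most sensitive to light loads. Resting length should hold because the gel sets around relaxed fibers without stretching them.

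I'll compare day 1 means paired by mouse and use each format's own baseline to express its day 7 change.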